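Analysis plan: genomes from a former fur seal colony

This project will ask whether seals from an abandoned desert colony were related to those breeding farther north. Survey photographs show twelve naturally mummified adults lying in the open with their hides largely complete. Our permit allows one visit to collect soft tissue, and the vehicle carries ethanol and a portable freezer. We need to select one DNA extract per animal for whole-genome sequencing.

We will freeze deep back muscle at −20 °C without ethanol, collecting several extractions' worth to allow for poor recovery. Hide may supply more and cleaner DNA, but sun and weather probably break it into shorter pieces, which concentration readings cannot reveal. Extracts will therefore be ranked by integrity on electrophoresis, with amount and purity assessed separately.

The preference for frozen muscle rests on limited, mixed evidence from dolphins and may not transfer to seals. We will check it against ethanol-stored skin from our first animals before extracting the remainder.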